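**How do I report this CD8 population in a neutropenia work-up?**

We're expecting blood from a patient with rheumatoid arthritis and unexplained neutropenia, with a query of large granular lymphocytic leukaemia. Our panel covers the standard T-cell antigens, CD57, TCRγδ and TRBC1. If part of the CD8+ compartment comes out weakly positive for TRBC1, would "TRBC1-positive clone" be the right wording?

**Best answer:** No. Used alone, TRBC1 frequently gives artefactual dim subsets in both benign and malignant samples, so weak staining identifies neither a clone nor its isoform.

Gate by phenotype, for example CD3+CD8+CD57+ cells lacking TCRγδ, in a tube containing both TRBC1 and TRBC2 antibodies. With at least 200 events, a TRBC2-to-TRBC1 ratio outside 0.18 to 5.7 indicates restriction.

Lacking that reagent, an expert can infer clonality from one dim peak across a distinct population gated without TRBC1. Failing that, write "indeterminate" and, given the neutropenia, request TCR gene rearrangement testing.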